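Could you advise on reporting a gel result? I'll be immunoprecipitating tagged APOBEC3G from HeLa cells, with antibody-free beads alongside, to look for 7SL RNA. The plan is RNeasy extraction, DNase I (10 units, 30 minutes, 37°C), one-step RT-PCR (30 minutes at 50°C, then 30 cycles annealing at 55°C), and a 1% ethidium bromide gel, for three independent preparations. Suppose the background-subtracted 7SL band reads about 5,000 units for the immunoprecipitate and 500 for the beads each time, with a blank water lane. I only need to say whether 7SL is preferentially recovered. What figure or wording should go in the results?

The band readings give a ratio of ten, but they measure product after 30 cycles. Because 7SL is abundant, the immunoprecipitate reaction may be near its plateau, so the ratio of starting RNA could be quite different. Plateauing generally compresses differences, however, and would not create a consistent tenfold excess from equal inputs. It prevents a claim of tenfold enrichment while leaving the direction intact.

Genomic DNA is another possible template, since the genome contains 7SL genes and many related sequences, and a water lane does not test for it. To explain the result, DNA would have to survive both column purification and DNase, and also be preferentially recovered in the immunoprecipitate. That is unlikely against such an abundant RNA, and a no-RT reaction would confirm it.

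Antibody-free beads account for sticking to the matrix, but not to the antibody. The antibody itself would have to capture most of the extra 7SL to change the biological interpretation, which is unlikely given that APOBEC3G is an RNA-binding protein known to associate with 7SL. Naming the control in the text keeps the claim accurate. The faint bead band is ordinary background.

Provided that equal lysate amounts and equal fractions of recovered RNA are compared, the result supports preferential recovery. Show a representative gel with the immunoprecipitate, bead and water lanes and a size marker, and write: "7SL RNA was preferentially recovered in tagged APOBEC3G immunoprecipitates compared with antibody-free beads, as assessed by endpoint RT-PCR in three independent preparations. No product was detected in the water control." No fold figure is needed. If the readings are included, label them as band intensities in arbitrary units. RT-qPCR would be needed only to state the size of the enrichment.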